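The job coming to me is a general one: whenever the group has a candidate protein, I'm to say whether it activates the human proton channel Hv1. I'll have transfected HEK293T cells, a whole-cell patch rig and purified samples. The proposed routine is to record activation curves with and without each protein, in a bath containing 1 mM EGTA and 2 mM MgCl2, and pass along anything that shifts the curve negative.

The bath EGTA stands out. In this expression system it shifts human Hv1 by approximately −40 mV and masks activation by albumin. Any candidate that shares that behavior would be wrongly discarded, so each needs a small pilot.

1. I'll prepare plain bath with 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. Pipettes get 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose, pH 6.5.
2. I'll compare a few cells in plain bath, candidate, 1 mM EGTA and both, at equal pH and free magnesium. My positive control is 500 µM fatty-acid-free human albumin.
3. From −60 mV, I'll give 1.5 s steps up to +60 mV every 10 s. I'll calculate G = I/(V − Vrev), with Vrev the reversal potential, and fit Boltzmann curves for the midpoints.
4. A candidate that fails in both baths is inactive under these conditions, provided albumin works in plain bath. If albumin fails too, I'll check stocks and solutions.
5. A candidate that works in EGTA can stay there, measured against EGTA alone.
6. One that works only in plain bath continues without chelator. I'll try it on H140A, a mutant that binds zinc poorly, where an undiminished response argues against zinc removal. Swapping in an insensitive relative's external S3–S4 loop will show whether that loop is needed. Fluorescence energy transfer between the channel and membrane-tethered candidate can show association, though not that binding causes activation.

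Reading over my shoulder, my benchmate asks, "Why does EGTA hide albumin, though? Don't you need to know that first?"

The cause is still open. Both might favor the activated state, leaving no room for more, or both might remove inhibitory trace metals, although albumin binds the channel and still activates H140A. Losing a response in EGTA fits either account, and the pilot catches it either way. I'll begin every candidate with the four conditions.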